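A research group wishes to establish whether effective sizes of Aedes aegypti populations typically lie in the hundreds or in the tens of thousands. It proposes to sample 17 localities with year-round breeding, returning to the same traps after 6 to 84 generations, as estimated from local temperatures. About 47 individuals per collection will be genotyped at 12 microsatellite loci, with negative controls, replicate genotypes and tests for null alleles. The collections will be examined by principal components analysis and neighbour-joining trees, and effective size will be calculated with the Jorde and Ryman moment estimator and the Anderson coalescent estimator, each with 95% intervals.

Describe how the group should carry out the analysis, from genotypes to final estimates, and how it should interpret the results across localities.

I'd first ask whether the two possibilities would look different. Sampling 47 individuals twice contributes a standardised variance of about 0.021, with an uncertainty of very roughly 0.004. Drift adds about t/(2Ne), so a size of 500 gives 0.006 over six generations, 0.036 over 36 and 0.08 over 84. A size of 20,000 gives at most 0.002. The longer intervals should separate these clearly, while the shortest may not.

Could immigration make a huge population look small? A pulse from a differentiated source could, but matching a change of 0.036 would take something like a third or more of the population being replaced, at a source FST near 0.1. That might happen locally, and should often show in the ordination and trees. I find it unlikely across most of 17 continuously breeding populations, and steady migration tends to damp long-term change anyway.

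So I'd proceed by checking genotype errors, null alleles and sibling clusters, then confirming that each locality's collections group together and flagging apparent replacements. I'd run both estimators on each pair, set the coalescent search ceiling well into the tens of thousands, vary the generation counts, and retain infinite estimates and limits.

I'd interpret each value as a local, roughly harmonic mean over its interval, giving most weight to long intervals. Estimates mostly in the hundreds with finite upper limits, surviving removal of flagged sites, would establish that hundreds are typical. Mostly unbounded estimates at long intervals would indicate thousands or more, without specifying how many.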